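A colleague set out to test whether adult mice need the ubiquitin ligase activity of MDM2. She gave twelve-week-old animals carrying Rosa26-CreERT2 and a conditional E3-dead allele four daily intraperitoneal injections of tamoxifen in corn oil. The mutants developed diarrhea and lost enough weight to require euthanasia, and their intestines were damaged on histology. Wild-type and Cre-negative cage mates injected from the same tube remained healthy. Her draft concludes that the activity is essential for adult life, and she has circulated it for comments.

Calling the activity essential now could blame the genotype for deaths that also required the injection route. Oil and tamoxifen in the abdomen probably stress the intestine just when p53 is accumulating. Her cage mates lack that sensitivity, so their health cannot clear the procedure. The same doses placed under the skin can be tolerated for months with similar recombination, and she should try that first.

1. Make sure the animal protocol covers subcutaneous injection. In mice over 20 g, use 3 mg on day 1, then 2 mg daily through day 4.
2. Divide dose by concentration to get volume. At 20 mg/mL, that means 150 µL followed by 100 µL a day. Alternate dorsal sites and look for escaping oil.
3. Begin with a few mutants and Cre-positive wild-type littermates. Record weight every day and collect tissues 5 and 10 days after the first injection.
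4. Establish that survivors were properly induced, using allele-specific PCR, p53 staining and preferably a Cre reporter. Conditional Mdm2 knockouts, if available, should still lose weight by about day 4.
5. Stain for p21, which should rise in gut and spleen near day 5 and fade by day 10 despite sustained p53. Liver and pancreas lag behind. Test plasma lipase, ALT and AST, because mice of normal weight may have lasting pancreatic or passing liver injury.
6. Follow both sexes and allow spare animals. Males given tamoxifen may develop hernias around day 60 whatever their genotype, so log those losses separately.
7. Reassess recombination at the final necropsy to exclude replacement by unswitched cells.

She should then compare the two routes at equal dose and recombination. If only intraperitoneally dosed mutants become ill, the draft's conclusion has to go. Experience with this approach is limited, particularly over the long term, and the harmful component of the injection has not been isolated, so her own pilot should decide the claim.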